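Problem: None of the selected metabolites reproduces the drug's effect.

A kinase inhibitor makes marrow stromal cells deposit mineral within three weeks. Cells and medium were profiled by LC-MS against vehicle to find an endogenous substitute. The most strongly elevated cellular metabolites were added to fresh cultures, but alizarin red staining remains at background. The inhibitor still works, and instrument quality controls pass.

Likely cause: Large responses often reflect drug actions unrelated to mineralization. Selecting increases also discards exported signals, which can decline inside cells while remaining too dilute to appear in the medium's peak table.

Remedy: Rebuild the shortlist, giving most care to steps 1, 4 and 5.

1. Find an inhibitor with the same target or scaffold and verify that it causes no mineralization. Make sure its inactivity is not simply a failure to reach the target.

2. Profile cells and medium from baseline, vehicle, active drug and inactive comparator together. Use a pilot expression time course to choose a point before the phenotype develops. Six replicates at 24 hours is a reasonable starting design. A small targeted follow-up can supplement existing data.

3. Remove medium ingredients and changes also seen with vehicle. Retain significant decreases and increases.

4. Apply ANOVA and Tukey's test. Put a metabolite in the top tier if the drug differs from both controls and the comparator resembles vehicle. Put other drug–comparator differences in the middle, and shared responses at the bottom, however large.

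5. Integrate each candidate in the raw medium data by mass and retention time, without a minimum intensity. Promote those that rise, even if they fall in cells. Keep undetected ones. If no comparator exists, rank on this evidence and reserve places for both directions.

6. Test the exact leading molecules at several doses, scoring mineral and viability. Use class representatives only in lower tiers.

7. Compare hits with structural neighbors and breakdown products. To separate production from depletion, measure the biosynthetic enzyme and trace labeled precursors. Label each building block, since a large endogenous pool can hide one label. Exclude leakage from damaged cells before claiming secretion.

Limits: Experience with this strategy is narrow. Many decreases will reflect consumption or reduced synthesis, and only step 6 establishes activity.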